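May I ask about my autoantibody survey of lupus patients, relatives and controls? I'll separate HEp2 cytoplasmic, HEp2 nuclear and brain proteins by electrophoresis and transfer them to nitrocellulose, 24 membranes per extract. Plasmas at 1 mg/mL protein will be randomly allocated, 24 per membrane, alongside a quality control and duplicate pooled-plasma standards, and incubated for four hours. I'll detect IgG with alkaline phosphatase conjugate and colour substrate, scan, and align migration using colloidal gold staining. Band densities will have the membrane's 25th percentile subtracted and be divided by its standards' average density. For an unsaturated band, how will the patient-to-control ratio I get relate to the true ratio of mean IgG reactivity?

Your ratio should be a fair estimate of the true ratio of mean IgG reactivity, give or take sampling error, for a band that's unsaturated and clearly above background.

The thing I'd wonder about is having 24 membranes per extract, since transfer and colour development will never be identical. Subtracting the 25th percentile deals with each membrane's background, and dividing by the pooled standards deals with its overall signal strength. Some variation will survive, say if one membrane transferred large proteins poorly, so an individual plasma could read a little high or low depending on where it landed.

Could that shift the group ratio, though? Patients would have to be concentrated on the stronger or weaker membranes. You're allocating at random, so patients, relatives and controls share the same mix of good and poor ones. A leftover multiplicative factor then affects both means about equally and cancels in the ratio. As a rough illustration, even a 20% residual spread between membranes would contribute only about 3% uncertainty with a hundred people per group. Differences between people in autoantibody reactivity are likely to be much larger, and your quality control sample will show how much membrane scatter remains.

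So I'd go ahead as planned and report the ratio of normalised means with a confidence interval. If patients come out at twice the control value, read that as about twice the IgG binding to that band per unit of plasma protein.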